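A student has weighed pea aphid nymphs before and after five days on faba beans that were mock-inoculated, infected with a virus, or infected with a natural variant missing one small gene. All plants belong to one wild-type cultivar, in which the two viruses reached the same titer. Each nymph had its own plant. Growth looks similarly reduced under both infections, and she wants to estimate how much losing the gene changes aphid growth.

Compare relative growth rates directly. Young aphids gain mass roughly in proportion to their mass, so final weight = initial weight × exp(rt), giving r = (ln final weight − ln initial weight)/5. Both reduced feeding and toxicity lower r. When a host mutation is used to equalize titers, it can switch between these causes, making feeding recordings and recovery tests necessary. Here titers already match in wild-type beans, so the comparison describes normal infection. Report the difference in mean r between the viruses, with its confidence interval, as the effect on net growth.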